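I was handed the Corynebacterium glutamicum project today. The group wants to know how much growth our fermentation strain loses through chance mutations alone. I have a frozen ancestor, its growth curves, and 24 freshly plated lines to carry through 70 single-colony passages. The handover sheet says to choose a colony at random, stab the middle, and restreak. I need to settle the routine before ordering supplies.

If I always stab the middle, I keep sampling starved cells. That could select slow, stress-tolerant lines, and I would blame chance mutations. Switching to the rim would favor fast growers instead.

So I need tubes. I'll scoop up each randomly chosen colony whole, always at the same age, vortex it in 1 mL of sterile phosphate-buffered saline until the clumps are gone, and streak from that straight away.

I'm extrapolating from E. coli here. I'll keep some center-stabbed lines alongside and compare growth and heat survival to see whether it matters.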